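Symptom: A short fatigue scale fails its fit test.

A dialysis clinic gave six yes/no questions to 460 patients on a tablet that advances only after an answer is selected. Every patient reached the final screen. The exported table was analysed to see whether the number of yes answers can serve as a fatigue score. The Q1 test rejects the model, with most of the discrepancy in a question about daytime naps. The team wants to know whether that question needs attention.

First check where the table's values came from. A rejection can be manufactured when blanks are replaced with the likeliest answer for that patient and question. Those cells become fixed functions of the other answers, refitting does not remove the distortion, and a true Rasch model can fail much or most of the time. The remedy then is to analyse only observed answers, or to draw replacements at random from the model probabilities.

Here the tablet required every answer and everyone finished. Nothing was filled in, so treat the rejection as ordinary evidence of misfit and investigate as usual.

1. Confirm that 1 means more fatigue on every question, since a reversed code can cause misfit.
2. Fit the Rasch model to the whole table and confirm convergence. The probability of yes is p = 1/(1 + exp(δ − θ)), where θ is the patient's fatigue and δ is the question's difficulty.
3. Group patients by total score, leaving totals of zero and six out of this comparison and merging sparse neighbouring groups.
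4. Compare observed and expected yes counts for each question in each group. If napping rises more slowly across groups than expected, it distinguishes levels of fatigue less well than the model assumes. If it rises faster, check for overlap with another question.
5. Calculate scalability H and person separation reliability, because fit alone does not show how well the scale orders patients.
6. Review the wording with clinicians and patients. People may, for example, nap during dialysis simply to pass the time.
7. If the pattern and content both point to a defect, reword or remove the question, refit, and confirm the revised scale in new patients.

A 5% test still rejects about one sound model in twenty, so the p-value alone should not decide the question's fate. Report the result without any missing-data adjustment.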